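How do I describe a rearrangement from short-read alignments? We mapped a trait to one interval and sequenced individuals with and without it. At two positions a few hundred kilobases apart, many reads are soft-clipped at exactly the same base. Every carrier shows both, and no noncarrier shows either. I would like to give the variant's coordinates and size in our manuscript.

Best answer: Hold off on coordinates, because one position may be intact. Reads from sequence your reference lacks can land on a short matching repeat elsewhere and get clipped where the match ends. That pile is also sharp and exclusive to carriers.

Amplify across each position by long-range PCR in homozygous carriers and noncarriers, allowing for oversized products, and sequence them with long reads. Splice the recovered allele into the reference where its flanks belong, then remap everyone. Both clusters should vanish. If one survives, suspect your assembly or a second variant.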